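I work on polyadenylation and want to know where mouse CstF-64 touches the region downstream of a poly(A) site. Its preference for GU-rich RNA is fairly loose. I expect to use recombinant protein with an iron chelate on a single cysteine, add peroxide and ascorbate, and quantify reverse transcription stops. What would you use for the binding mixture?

I would test two mixtures. Plain binding buffer is customary, but stopping there leaves a potentially clearer condition untried. The splicing factor PTB yields specific cleavage of FAS pre-mRNA in dilute HeLa nuclear extract. There is anecdotal evidence of improved signal over background as well, though you would have to find out whether that extends to CstF-64.

Start with 0.1 µM RNA and 0.9 µM conjugate in both mixtures. Supplement one with 9% nuclear extract, 1 mM ATP and 20 mM creatine phosphate. These amounts work for PTB but aren't known optima. Don't reach for reticulocyte lysate, because its catalase destroys your peroxide.

For each mixture, process a mock-conjugated protein that lacks cysteine. Scale the lanes using bands that don't change, then calculate each band's ratio to the corresponding control. Repeat the experiment, paying particular attention to weak ratios of 1.2–2.

Should the cuts move, check them with domain or RNA-site mutants before picking a condition. Go with extract if it repeatedly separates cuts from background better. If it's a tie, buffer will do.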